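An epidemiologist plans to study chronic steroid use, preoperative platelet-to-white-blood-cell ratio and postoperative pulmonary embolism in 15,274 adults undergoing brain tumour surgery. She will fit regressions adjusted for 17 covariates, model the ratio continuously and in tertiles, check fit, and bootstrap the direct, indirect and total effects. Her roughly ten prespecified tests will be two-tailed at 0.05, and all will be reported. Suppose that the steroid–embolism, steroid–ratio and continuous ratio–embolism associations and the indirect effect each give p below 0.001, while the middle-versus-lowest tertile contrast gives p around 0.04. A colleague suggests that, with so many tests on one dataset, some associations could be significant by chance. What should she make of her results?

Let's put a number on the colleague's concern. If we run ten independent tests at 0.05 and every null hypothesis is true, we expect half a false positive, and the chance of at least one is about 40%. Her tests are correlated, so the real figure is probably lower, but an isolated borderline result could easily be luck.

Now we ask whether that reaches her main findings. Bonferroni correction, which holds however the tests are correlated, gives us a threshold of 0.05 divided by ten, or 0.005. All four results below 0.001 pass, with adjusted values below 0.01. We would need more than fifty tests before that guarantee lapsed. Since her tests are prespecified and all will be reported, we have no hidden search to allow for.

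The middle-versus-lowest tertile contrast is different, because 0.04 becomes about 0.4 after the same correction. But we would expect that comparison to be weaker even if the relationship were real. It discards a third of the patients, ignores variation within each group and compares neighbouring ranges. Its weakness does not undermine the continuous result.

We should also ask whether small p values could reflect confounding, for instance by tumour severity. They could, since 17 covariates need not capture everything. That bears on whether the associations are causal, and it does not make them chance findings.

So she should stand by the three main associations and the statistical indirect effect, because multiple testing is not a credible explanation for them. She should report their sizes and intervals as adjusted observational findings, note that they survive correction, and describe the middle-tertile contrast as only suggestive, with no conclusion resting on it.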